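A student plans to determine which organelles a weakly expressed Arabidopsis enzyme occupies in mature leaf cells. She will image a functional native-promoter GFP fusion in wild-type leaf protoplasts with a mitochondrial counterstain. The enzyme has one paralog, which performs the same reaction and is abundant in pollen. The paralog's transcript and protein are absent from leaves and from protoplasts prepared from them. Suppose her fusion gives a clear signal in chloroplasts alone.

Question 1. When does a relative of the tagged protein make wild-type imaging misleading?

The concern arises when a more highly expressed, redundant paralog is present in the cells being imaged. In leaf protoplasts, for example, native-promoter BOLA1-GFP is undetectable in mitochondria while BOLA4 is present and becomes visible there when BOLA4 is knocked out. Such a case calls for imaging both genotypes, with a strong-promoter fusion as a second test.

Question 2. Would a paralog knockout help this student?

It would not. Her protoplasts contain neither the paralog's transcript nor its protein, so the knockout would remove nothing that could hide a signal. Abundance in pollen has no bearing on these leaf cells.

Question 3. How should she proceed?

She should use the usual controls, setting background from dye-only cells, exposing for faint signal, and judging overlap in single confocal sections. If chloroplasts remain the only labelled organelle, she should keep her wild-type design and report that the fusion is detected in chloroplasts of leaf protoplasts.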